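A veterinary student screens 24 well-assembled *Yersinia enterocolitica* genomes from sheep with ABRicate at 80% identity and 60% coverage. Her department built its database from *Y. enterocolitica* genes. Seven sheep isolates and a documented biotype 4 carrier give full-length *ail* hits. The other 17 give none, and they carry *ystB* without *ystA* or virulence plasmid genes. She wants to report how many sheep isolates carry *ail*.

**1. What would a hasty verdict of "undetermined" get wrong?**

It would discard sound negatives. Her references come from the species being screened, and a known carrier was detected.

**2. When would that verdict be justified?**

It would fit an unvalidated VFDB screen. At these thresholds, that screen can miss all *Y. enterocolitica ail* despite finding other genes, probably through reference divergence. A same-species control and annotation are then needed.

**3. What should she report?**

She should report seven carriers among 24 isolates, with her method, database version, cutoffs and control result.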